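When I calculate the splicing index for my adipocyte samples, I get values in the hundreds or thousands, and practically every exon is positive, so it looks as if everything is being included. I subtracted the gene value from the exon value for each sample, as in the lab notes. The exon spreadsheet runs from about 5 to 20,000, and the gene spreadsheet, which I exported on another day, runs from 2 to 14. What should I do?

Your two spreadsheets are almost certainly on different scales. The exon values look linear and the gene values look log2, so subtracting one from the other leaves little more than the raw exon signal. The log2 of 5 to 20,000 is about 2.3 to 14.3, which matches your gene range nicely.

1. Take log2 of the exon values, using =LOG(A2,2) in Excel, and leave the gene values alone.
2. Check that both exports came from the same samples and normalization, with the columns in the same order. If you can't tell, export both again as log2 from one analysis.
3. Subtract the gene value from the exon value in each sample. This gives the normalized exon signal.
4. Average those within each group, then subtract the control mean from the experimental mean. That difference is the splicing index.

The results should center near zero, with most between −1 and +1. An index of +1 means twice the relative exon signal in the experimental group, and negative values suggest more skipping.

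Before ranking hits, drop genes that aren't expressed in both groups and exons that aren't detected in either (detection p below 0.05 is usual). Adipocyte differentiation switches many genes on or off, and these can easily masquerade as splicing changes.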